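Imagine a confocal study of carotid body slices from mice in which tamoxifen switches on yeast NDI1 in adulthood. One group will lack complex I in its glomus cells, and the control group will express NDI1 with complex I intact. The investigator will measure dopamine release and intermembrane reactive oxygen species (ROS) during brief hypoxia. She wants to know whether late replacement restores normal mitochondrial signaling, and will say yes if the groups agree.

**1. Why would agreement be insufficient?**

Both groups carry NDI1, and neither readout samples the matrix. Expressed from embryonic life, NDI1 restores oxygen sensing and the intermembrane signal, yet converts the hypoxic fall in matrix ROS into a rise. The reversal also occurs with complex I intact, so her groups could agree while both are abnormal. Adult induction might behave differently, so she needs to measure it.

**2. What should she add?**

She needs knockout and wild-type slices without NDI1, and matrix-targeted roGFP in all four groups, with no other GFP reporter. Using excitation lines close to 400 and 484 nm, she should follow the 400/484 ratio through baseline, hypoxia and recovery. An increase means oxidation. A final application of 0.1 mM hydrogen peroxide verifies the probe.

**3. How should she decide?**

She should compare each group's direction of change with that of NDI1-free wild type. If the rescued matrix response matches, her original readouts will serve for these conditions. If secretion recovers but the matrix differs, she should show both compartments and report restored function with altered matrix redox signaling.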